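Have you ever wondered, dear student, how a well-fed culture can go short?

The yeast Pichia, secreting protein in diluted salts, can abruptly start destroying its product. Diluting the acid in the recipe means less ammonia is added to neutralise it, so the nitrogen reserve shrinks. Starvation possibly releases proteases, and ammonium chloride added beforehand is the working remedy.

Fly cells overproducing the protein Hedgehog can secrete it poorly even in complete medium. Each molecule needs cholesterol to mature, and the cells make none. What looks like a protein clinging to membranes is partly a supply problem.

In each, a shortage can masquerade as a property of the thing studied. Now to your plan.

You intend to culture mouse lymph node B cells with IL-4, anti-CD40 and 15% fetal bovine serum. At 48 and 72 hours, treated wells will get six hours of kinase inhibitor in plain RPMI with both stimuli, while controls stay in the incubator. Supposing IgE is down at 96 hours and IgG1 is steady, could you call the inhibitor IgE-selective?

Your treatment changes the medium too, and whatever silently leaves with the old medium will have its effects credited to the drug. Removing serum is your salt dilution, and IgE is your poorly secreted protein. An inert compound could give exactly this result.

What you lose is a hormone rather than a raw material. Serum glucocorticoids promote IgE switching, so two such gaps depress IgE and largely spare IgG1. Put vehicle wells through identical pulses, and give both groups 100 ng/mL corticosterone during each. Adjust that dose until pulsed vehicle wells match equally washed wells kept in serum, and only then judge the inhibitor.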